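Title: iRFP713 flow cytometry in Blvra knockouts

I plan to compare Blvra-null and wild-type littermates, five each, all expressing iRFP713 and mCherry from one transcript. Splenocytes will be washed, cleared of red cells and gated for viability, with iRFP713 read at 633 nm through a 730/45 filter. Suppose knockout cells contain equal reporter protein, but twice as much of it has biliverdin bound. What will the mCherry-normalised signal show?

Inside a splenocyte, newly made iRFP713 stays dark until it binds biliverdin. Without biliverdin reductase A, less of that chromophore is converted to bilirubin, and here twice as much reporter is loaded. The question is whether this difference survives until the cell reaches the laser.

During washing and waiting, free biliverdin can leave the cell, but the bound chromophore is covalently attached and stays. Erasing the difference would require substantial reporter turnover, which is unlikely during a short, cold preparation.

Red cell lysis also exposes the cell briefly to haemoglobin, a potential source of new biliverdin. To close the gap, wild-type cells would need to take up haem, oxidise it and load about as much reporter again as they already had. Minutes of exposure followed by washing should contribute very little.

At the laser, each loaded molecule is equally bright in either genotype. Excitation at 633 nm is off peak but adequate, and the 730/45 filter captures much of the emission. mCherry is barely excited there and forms its own chromophore without biliverdin, so it remains a suitable expression reference.

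The mCherry-normalised iRFP713 signal should therefore be about twice as high in knockout cells, after ordinary background subtraction and compensation. That increase reports greater chromophore occupancy at equal reporter abundance.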